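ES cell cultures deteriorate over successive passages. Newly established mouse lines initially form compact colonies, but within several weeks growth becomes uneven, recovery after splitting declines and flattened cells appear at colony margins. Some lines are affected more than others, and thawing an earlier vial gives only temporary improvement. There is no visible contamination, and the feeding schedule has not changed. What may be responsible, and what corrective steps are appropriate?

The likeliest cause is gradual differentiation under marginal culture conditions, usually weak LIF, poor feeders or an unsuitable serum lot. Flattened margins fit this, as does relapse when an earlier vial returns to the same medium. Use fresh LIF at 1,000 U/ml, a good feeder batch and ES-tested serum at 15%, and use complete medium within two weeks. Adding 3 µM CHIR99021 and 1 µM PD0325901 often rescues difficult strains, but reduce the latter to about 0.2 µM if imprints or mouse production matter.

Passaging is the next suspect. Split every two to three days, at about 1:5 to 1:8, before colonies touch. Dissociate to single cells, since clumps differentiate, and preplate for 20 to 30 minutes to remove flat cells.

Test for mycoplasma now, because it is invisible and could also be in the frozen stocks. Discard positive cultures and their media.

To separate these causes, split one early vial between current conditions, entirely fresh reagents, and current conditions plus inhibitors. Compare morphology and Oct4 staining over three to five passages. Rescue by fresh reagents implicates a batch, rescue only by inhibitors suggests the lines need more support, and failure throughout points to handling or the incubator.

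If individual lines still decline, count chromosomes, then subclone compact, euploid colonies or rederive, and bank early.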